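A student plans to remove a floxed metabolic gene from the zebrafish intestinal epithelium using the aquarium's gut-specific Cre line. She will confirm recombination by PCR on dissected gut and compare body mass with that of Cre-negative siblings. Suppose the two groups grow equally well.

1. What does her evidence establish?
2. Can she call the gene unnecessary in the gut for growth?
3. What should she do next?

1. Her only evidence of deletion is PCR, which establishes that some cells recombined. Whole patches could remain intact.

2. She cannot yet. In mouse gut epithelium, complete Lsd1 deletion causes poor weight gain and usually diarrhea, while patchy knockouts can appear healthy. That evidence comes from mice, so she must examine her fish directly.

3. She should stain along the gut for the protein, alongside Cre-negative siblings. As results differ between labs, she should compare her driver and a fully deleting one side by side, each with sibling controls, and judge growth in fish with complete deletion.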